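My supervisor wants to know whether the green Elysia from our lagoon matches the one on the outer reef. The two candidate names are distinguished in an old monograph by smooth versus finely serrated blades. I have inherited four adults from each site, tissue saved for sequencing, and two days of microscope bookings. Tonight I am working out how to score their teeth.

Survey both limbs of all eight radulae by scanning electron microscopy, and give every tooth its own score. That is my rule, because one slug can have both of the monograph's supposedly diagnostic edges. With a smooth working tooth and a serrated one far down the descending limb, the same animal could take either name depending on where I looked.

I'll start with lateral mounts and overview maps, calling the active tooth zero and counting away along each limb. Next come full-length close-ups of all finished, accessible edges, with no stopping early. An edge counts as smooth only after tilting. Debris, breakage or overlap makes it unscorable, and I'll note which.

Before comparing sites, I'll compare teeth within animals, using the denticulate count out of the scorable count for each limb. One clearly denticulate tooth proves that slug makes denticles. Mixed radulae get reported as such, with both states pictured and located. Their frequency is unknown, so I must check every adult.

If I find any, edges alone cannot assign these names. Either way, I'll compare the sequences and soft anatomy, and check whether the monograph's "smooth" rested on light microscopy.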